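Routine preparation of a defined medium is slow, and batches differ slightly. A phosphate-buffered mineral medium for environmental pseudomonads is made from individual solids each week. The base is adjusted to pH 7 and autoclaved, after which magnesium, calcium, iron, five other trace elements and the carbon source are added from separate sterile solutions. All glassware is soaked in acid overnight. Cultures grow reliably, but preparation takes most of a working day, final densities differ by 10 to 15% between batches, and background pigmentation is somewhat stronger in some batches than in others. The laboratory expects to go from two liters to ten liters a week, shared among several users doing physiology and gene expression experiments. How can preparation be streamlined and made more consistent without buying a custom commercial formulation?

Switch to large batches of concentrated stocks, so that weekly preparation is just dilution. The variable pigmentation most likely reflects available iron, which may also explain the densities.

- Make a 10× phosphate and nitrogen base, adjusted to give pH 7 after dilution, and autoclave it. Five liters will last five weeks.
- Keep separate sterile stocks of 1 M magnesium sulfate and 0.1 M calcium chloride, and filter-sterilize the carbon source at 20 to 50×.
- Combine the five trace elements at 1000× in dilute HCl. Keep iron separate, at 1000× in 0.1 M HCl. Filter and aliquot several months' supply.
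- Have everyone use the same iron salt. At low micromolar levels in neutral phosphate medium, fresh ferrous sulfate can keep pyoverdine repressed where ferric chloride leaves cells iron-limited and pigmented. This may vary by strain, so try both. If you use ferrous sulfate, make it fresh unless stored aliquots give the same background.
- Autoclave measured water in 1 or 2 L bottles. Once it is cool, add the base and then the other stocks with mixing, adding iron on the day of use to limit precipitation.
- Replace routine acid soaking with dedicated bottles, acid-washed once and then rinsed with ultrapure water. Keep the soak for iron limitation experiments.

Before switching, compare old and new media using one reference strain and a shared inoculum, measuring final density and pigment per unit OD. Include a flask with extra iron. If pigment falls or yield rises, iron is marginal and should be raised between studies. If yields still vary, check carbon concentration and evaporation. Record stock lots and run each expression experiment from a single batch.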